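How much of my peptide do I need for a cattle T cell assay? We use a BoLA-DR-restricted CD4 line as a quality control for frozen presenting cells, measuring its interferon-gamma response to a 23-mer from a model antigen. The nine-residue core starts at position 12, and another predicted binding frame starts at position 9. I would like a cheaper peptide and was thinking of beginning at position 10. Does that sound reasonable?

**Best answer:** Begin at position 8, keeping four native residues before the unchanged core. The outer two can add severalfold to potency, and glycines only partly substitute. Cutting them to remove the other frame may cost more than its competition does.

This guidance comes mainly from one mouse epitope, so check it in cattle. Titrate the parent alongside starts at 8, 9 and 10 and a control with glycines at 8 and 9, keeping the C-terminus and terminal chemistry identical. Go shorter only if both EC50 and maximal response repeatedly match the parent's.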